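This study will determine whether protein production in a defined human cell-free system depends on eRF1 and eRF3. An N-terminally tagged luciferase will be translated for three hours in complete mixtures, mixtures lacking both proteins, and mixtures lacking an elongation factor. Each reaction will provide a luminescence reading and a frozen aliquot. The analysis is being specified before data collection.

The primary outcome will be reporter size on an anti-tag blot, with and without RNase A. Larger, RNase-resistant products specific to release factor omission will count as dependence. We will examine whole lanes, predicting 0.11 kDa per codon up to the next in-frame stop or message end.

Luminescence will be secondary, because apparent stop codon readthrough can leave activity almost unchanged. A high reading will establish neither independence nor contamination. Since other groups' findings vary, we will verify this behavior by comparing each reaction's activity with its bands.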